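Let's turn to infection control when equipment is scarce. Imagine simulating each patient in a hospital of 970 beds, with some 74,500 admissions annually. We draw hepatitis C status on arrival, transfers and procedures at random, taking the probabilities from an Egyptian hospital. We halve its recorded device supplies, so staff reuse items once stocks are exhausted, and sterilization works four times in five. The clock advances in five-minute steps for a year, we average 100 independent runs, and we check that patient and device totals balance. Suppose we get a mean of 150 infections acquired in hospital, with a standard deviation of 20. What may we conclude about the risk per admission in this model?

The estimate is 150 infections divided by 74,500 admissions, or about 0.0020. One concern is whether 100 runs leave too much simulation noise. A standard deviation of 20 gives a standard error of 2 infections, only 1.3% of the mean. Shifting the answer by even a tenth would take over seven standard errors, so the run count is ample.

Another concern is that the simulated hospital differs from the one supplying its probabilities. Besides having half the supplies, it follows an assumed reuse rule and sterilization rate, whereas real staff might postpone procedures. Errors in those assumptions recur in every run, so they would not cancel on averaging, nor necessarily against a fully stocked simulation with less reuse. That limits claims about real hospitals, but cannot bias a statement about the model those assumptions define.

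In this model, therefore, the risk of acquiring hepatitis C is about 0.20% per admission, or one in 500, with a 95% Monte Carlo interval of roughly 0.196% to 0.207%. This averages over all admissions, including patients already infected on arrival. The share attributable to the shortage would require a comparison with full supplies.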